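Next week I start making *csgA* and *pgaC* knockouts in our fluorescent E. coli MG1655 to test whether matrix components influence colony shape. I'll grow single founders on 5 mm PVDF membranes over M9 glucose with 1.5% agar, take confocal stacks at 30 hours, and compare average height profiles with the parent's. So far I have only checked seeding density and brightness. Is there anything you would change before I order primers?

Order primers for deleting *fliC* too. Make that deletion first, build both knockouts on it, and use the ΔfliC parent as your control. Although 1.5% agar seems firm enough to stop swimming, bacteria atop the membrane can still travel, giving misshapen, variable colonies that mask modest phenotypes. Without flagellin, expect repeatable, axially symmetric mounds, with no need to remove *flu* or *fimA*.

The gain has not been quantified, so verify symmetry and repeatability beside your current strain at 24 hours. Any matrix role of flagella themselves will need a separate experiment.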